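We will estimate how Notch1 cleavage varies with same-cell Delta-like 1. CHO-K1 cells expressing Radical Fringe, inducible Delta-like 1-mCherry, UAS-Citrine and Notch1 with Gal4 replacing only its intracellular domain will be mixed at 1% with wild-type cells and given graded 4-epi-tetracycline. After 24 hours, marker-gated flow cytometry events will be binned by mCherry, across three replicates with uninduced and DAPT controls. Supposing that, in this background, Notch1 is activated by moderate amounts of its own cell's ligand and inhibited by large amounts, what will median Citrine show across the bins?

Let's put mCherry on the horizontal axis and follow the signal. Ligand triggers Notch1 cleavage, cleavage releases Gal4, and Gal4 drives Citrine. Each bin therefore reports accumulated cleavage in cells that ended up with similar amounts of ligand.

Could the Gal4 swap create a response of its own? Ligand binding, Fringe modification and the protease-shielding regulatory region are all extracellular, and gamma-secretase cuts within the membrane. We have kept all of those parts. Losing the intracellular domain could alter trafficking or turnover, shifting the height or position of the response, but it would have to change how the receptor responds to ligand to create or erase a peak. We have little reason to expect that, especially as we are assuming Notch1 behaves this way in this background.

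Next, Citrine is stable, and cells that finish with high ligand passed through moderate levels on the way. Could that memory hide the inhibition? They would need to spend much of the day in the activating range. Strongly induced cells should cross it relatively early, while moderately induced cells stay there much longer, so we expect a raised right-hand tail with the decline still visible.

What about signalling between cells? At 1%, with roughly six neighbours each, only about 6% touch another engineered cell by chance, which is too few to move a median much. Sisters formed during the 24 hours can add some signal, but their contact covers only part of the experiment, and abundant same-cell ligand inhibits that reception too.

So we expect a hump. Median Citrine will be near the uninduced baseline in the lowest mCherry bins, peak at intermediate mCherry, and fall in the highest bins, though perhaps not fully to baseline. DAPT should flatten the curve, confirming that the signal depends on gamma-secretase cleavage.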